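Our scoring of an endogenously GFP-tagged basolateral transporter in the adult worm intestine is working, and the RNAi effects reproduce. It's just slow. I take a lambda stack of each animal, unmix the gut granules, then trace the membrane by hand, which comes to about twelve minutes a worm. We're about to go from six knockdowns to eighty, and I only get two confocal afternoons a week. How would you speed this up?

I'd drop the routine lambda stacks and stop tracing whole membranes. Brief heat fixation removes most granule fluorescence at 488 nm and generally spares membrane-anchored GFP, so pilot that. Otherwise, measure around the granules live.

1. Add about 1 ml of 95°C water to rinsed worms, without levamisole, and cool promptly. Use the shortest exposure that works, trying a few seconds to a minute. They keep for months at 4°C with azide.
2. Line up 20 to 30 synchronised worms per pad, mark their positions, and acquire automatically, within about 30 minutes if live and anaesthetised.
3. Take one ordinary image at a consistent plane and gut region, with 488 nm excitation and about 500 to 530 nm detection. For live worms, flag granules with a sequential 405 nm channel, collecting about 420 to 470 nm.
4. Away from the confocal, draw three to five short, wide lines across granule-free membrane per worm. Have a Fiji macro report background-subtracted peak and adjacent cytoplasmic intensities, averaged per animal.
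5. Validate this against your six knockdowns, including the weakest, both fixed and live. Heat rounds the lumen and could bias intensity ratios. You can test the line measurements on existing stacks today.
6. Screen about 10 to 15 worms per clone, blinded, with empty vector and a positive control each session. Repeat hits independently and live, reserving unmixing for ambiguous ones.

At one to two minutes per worm, the first pass should take roughly three to five weeks of your slots.

If your effects are visible on a widefield scope, prescreen there and save the confocal for hits. If you need whole outlines, train ilastik using your existing tracings. Keep unmixing for knockdowns that move the transporter into vesicles, where granules really can mislead you.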